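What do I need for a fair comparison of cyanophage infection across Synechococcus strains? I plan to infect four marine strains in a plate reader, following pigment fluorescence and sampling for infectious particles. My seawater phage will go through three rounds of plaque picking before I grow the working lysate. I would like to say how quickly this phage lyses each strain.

Most people would match the doses, add uninfected controls and put the phage's name on every curve, trusting the three picks. That leaves the contents of the inoculum untested. In soil myoviruses on Paenibacillus, a stock can come through that much purification with two unrelated phages in it. How often cyanophage stocks are mixed is unknown, so look at yours.

Sequence the actual working lysate and assemble all the reads de novo, without first filtering against your expected genome. Unrelated phages resolve separately with over 100-fold coverage apiece. Go through each well-covered contig and check the reads over any odd regions.

A single genome free of mixed bases lets you treat the lysate as one phage. If a new strain yields only a few plaques, check their identity by PCR.

Two genomes or mixed bases mean the curves belong to a mixture. Try recovering each phage from a plaque confirmed to contain it alone, on a host free of both, then verify and rerun each stock.

Keep the lysate's label on your curves, and send an aliquot for sequencing now.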